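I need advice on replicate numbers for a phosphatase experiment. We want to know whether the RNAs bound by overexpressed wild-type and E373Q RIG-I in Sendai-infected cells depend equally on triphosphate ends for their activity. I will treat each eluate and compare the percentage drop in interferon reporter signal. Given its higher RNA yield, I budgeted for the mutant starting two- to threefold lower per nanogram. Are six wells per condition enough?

The mutant will probably have no starting signal to lose, so additional wells are unlikely to help. E373Q cannot use hydrolysis to leave host RNA, which apparently crowds viral ligands off the protein. Expect an essentially inactive eluate.

First test untreated eluates at equal mass against a control pulldown and serially diluted wild-type RNA. If the mutant matches background, report an upper bound and run the phosphatase comparison on wild type alone. An unchanged background reading would not show triphosphate independence. Check the proposed crowding by quantifying viral RNA in inputs and eluates.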